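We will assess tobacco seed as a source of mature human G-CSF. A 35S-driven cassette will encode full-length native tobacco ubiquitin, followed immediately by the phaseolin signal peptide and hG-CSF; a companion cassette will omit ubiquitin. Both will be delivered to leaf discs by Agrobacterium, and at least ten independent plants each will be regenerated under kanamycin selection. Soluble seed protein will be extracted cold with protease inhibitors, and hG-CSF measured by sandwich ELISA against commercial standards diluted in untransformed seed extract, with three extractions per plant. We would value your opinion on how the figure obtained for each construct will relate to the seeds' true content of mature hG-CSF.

A sandwich ELISA counts molecules bearing both epitopes, so it would overstate mature hG-CSF if precursors accumulated, particularly from the ubiquitin construct. That is unlikely here. Plant deubiquitinating enzymes cleave rapidly after the terminal glycine of native ubiquitin, often during translation, unless proline follows. This exposes the phaseolin signal peptide, which directs the chain into the endoplasmic reticulum and is removed by signal peptidase. Both cassettes should therefore yield the same processed protein, and any increase with ubiquitin would represent additional product.

The measurement is also well designed. Cold extraction with inhibitors limits degradation, and standards in untransformed seed extract account for matrix effects. Triplicate extractions establish precision, while ten or more independent plants per construct sample the much larger variation between insertion events.

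The figure for each construct should be a good estimate of its seeds' soluble mature hG-CSF, within ordinary extraction and assay error, and the two can be compared directly. Report each per milligram of soluble protein and per gram of seed, with the spread between plants.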